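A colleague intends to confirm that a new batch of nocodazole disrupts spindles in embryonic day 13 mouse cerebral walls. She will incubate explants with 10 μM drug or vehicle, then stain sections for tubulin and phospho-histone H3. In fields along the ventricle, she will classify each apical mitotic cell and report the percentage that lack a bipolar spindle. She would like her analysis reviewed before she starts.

The denominator here is the number of mitotic cells. Had it been surface length, she would need to allow for expansion, since this treatment lengthens the apical surface of day 13 slices roughly 1.2–1.3-fold and so cuts mitoses per 100 μm by around a fifth. With findings varying among labs, she would then measure her own treated-to-vehicle length ratio and could multiply treated density by it. However, spreading dilutes cells lacking a bipolar spindle and all mitotic cells alike, leaving her percentage unaffected. She should proceed without a correction.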